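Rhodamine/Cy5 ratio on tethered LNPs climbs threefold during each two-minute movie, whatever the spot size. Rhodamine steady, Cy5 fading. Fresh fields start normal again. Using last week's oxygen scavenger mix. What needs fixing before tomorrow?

Make fresh oxygen scavenger. Cy5 is almost certainly photobleaching, since only illuminated fields are affected, and week-old mix has probably lost activity. Glucose oxidase mixes also acidify as they consume oxygen, which matters for ionizable LNPs.

A usual recipe is 0.5 to 1 mg/mL glucose oxidase, 40 µg/mL catalase, 0.8% glucose and 2 mM Trolox in well-buffered saline, such as 50 mM HEPES at pH 7.4. Dissolve the Trolox tonight because it is slow to go in, and recheck the pH afterwards. Add the enzymes just before imaging, seal the chamber, wait about five minutes, and replace the buffer roughly hourly. For longer sessions, 2.5 mM PCA with 50 nM PCD holds pH better.

Run one two-minute test movie first, aiming for less than about 10% Cy5 loss. If it still fades, lower the red laser power, take fewer frames and shutter between them. If fresh mix makes no difference at all, check for air leaks and try new enzyme stocks. Leave out thiols and TCEP, which switch Cy5 into dark states.

Your existing movies are still usable for loading ratios if you take the first few frames of previously unexposed fields. Tomorrow, focus on a neighbouring area so those frames stay unbleached.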